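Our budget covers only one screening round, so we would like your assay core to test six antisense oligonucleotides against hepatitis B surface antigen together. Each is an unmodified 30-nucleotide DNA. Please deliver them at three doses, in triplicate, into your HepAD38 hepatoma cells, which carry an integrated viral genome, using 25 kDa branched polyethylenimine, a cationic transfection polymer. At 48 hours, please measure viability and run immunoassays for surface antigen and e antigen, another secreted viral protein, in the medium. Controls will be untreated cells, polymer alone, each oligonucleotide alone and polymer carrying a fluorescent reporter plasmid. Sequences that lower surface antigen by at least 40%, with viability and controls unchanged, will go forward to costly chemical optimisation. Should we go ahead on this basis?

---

Unmodified DNA is vulnerable to nucleases, so some active sequences may look weak at 48 hours. However, polyethylenimine partly protects its cargo, ordinary DNA recruits RNase H once paired with RNA, and three doses give a reasonable chance of seeing activity. Degradation would mainly understate potency and would not send a useless sequence forward. Outright polymer toxicity could lower antigen by killing cells, but the viability measurement covers that.

The harder question is whether a fall in living cells demonstrates antisense action. Polyethylenimine complexed with short, single-stranded DNA forms particles whose size, charge and uptake differ from those of free polymer or plasmid complexes. Naked oligonucleotide barely enters cells. None of the controls therefore reproduces the delivery of a large load of short DNA in these particles. Such a load could disturb membrane traffic or trigger stress responses without reducing viability. Surface antigen is assembled and secreted as a lipoprotein particle, so its release could plausibly fall by 40% regardless of sequence. Comparing the six would help little if they behaved alike, since all might be active or all nonspecific.

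The e antigen reading cannot settle this. It is secreted as a soluble protein, so it could stay level while surface particle release was impaired. Conversely, the viral transcripts overlap, and the RNA encoding e antigen contains the surface coding region, so genuine antisense cleavage could lower both. Either pattern fits either explanation. A nonspecific effect is far from certain, but the design clearly could not identify one, and there is no second round in which to catch it.

The screen should go ahead only with added non-targeting, 30-nucleotide unmodified DNA controls, ideally two scrambled sequences of similar base composition, complexed at the same polymer ratio and tested at all three doses on the same plates. Candidates should earn chemical optimisation by lowering surface antigen at least 40% relative to those complexes, with viability preserved.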